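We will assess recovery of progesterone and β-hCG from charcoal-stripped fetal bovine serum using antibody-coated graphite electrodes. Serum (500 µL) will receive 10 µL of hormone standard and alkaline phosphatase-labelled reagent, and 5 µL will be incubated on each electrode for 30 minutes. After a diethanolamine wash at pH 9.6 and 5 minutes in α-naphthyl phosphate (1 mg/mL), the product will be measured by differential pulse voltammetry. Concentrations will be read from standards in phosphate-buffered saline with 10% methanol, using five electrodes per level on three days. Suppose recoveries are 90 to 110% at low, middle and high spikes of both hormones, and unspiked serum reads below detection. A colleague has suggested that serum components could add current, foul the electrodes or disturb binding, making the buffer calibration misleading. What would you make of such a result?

The hormone first enters serum, where adding 10 µL to 500 µL dilutes the matrix by only about 2%. β-hCG should stay dissolved and available, while some progesterone will associate with albumin, which charcoal stripping leaves behind. Proteins could also hinder antibody binding or coat the graphite during the 30 minutes. Either effect would matter if it shifted the calculated concentration by more than about 10% relative to the methanol-containing buffer, and that comparison is exactly what the recoveries test.

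The wash then retains antibody-bound label and removes most of everything else, including urate, ascorbate and the serum's own alkaline phosphatase. Naphthol is generated and oxidised in fresh substrate solution, so only material remaining on the electrode can add current or block it. Extra current would appear as false hCG in unspiked serum and as too little progesterone in the competitive format. Fouling would lower the current, giving too little hCG and falsely high progesterone. Neither pattern appears in the blanks or spikes.

Opposing errors could conceivably cancel, for example if protein binding of progesterone raised the signal while fouling lowered it. However, substantial errors would have to balance at three concentrations on a nonlinear curve, while also sparing hCG and leaving both blanks below detection. That is unlikely.

The result should therefore be accepted as showing that buffer calibration is adequate for both hormones in charcoal-stripped fetal bovine serum, to within about 10% over the tested range. The colleague's mechanisms are reasonable, but the experiment shows that their net effect is small here, and matrix-matched standards are unnecessary for these samples. Extending the claim to native human serum, with its own steroid-binding proteins and antibodies, would be a separate validation.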